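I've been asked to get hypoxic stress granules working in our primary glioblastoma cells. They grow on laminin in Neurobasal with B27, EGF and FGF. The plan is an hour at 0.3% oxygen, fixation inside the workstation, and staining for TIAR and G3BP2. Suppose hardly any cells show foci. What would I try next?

The usual suspect would be granules dissolving on return to air, but these cells will be fixed before they meet any.

What strikes me is that I'd be challenging them in a mixture designed to keep them comfortable. An ingredient included for growth can also damp a stress response, and a capable cell then looks unresponsive. Neurobasal has such an ingredient: about 0.23 mM sodium pyruvate. My count would run low, and I might abandon a perfectly good culture.

Pyruvate can prevent hypoxic granules in glioblastoma cells, possibly by acting as an antioxidant, though that's unproven. Antioxidant-free B27 would leave it in place, so the base medium has to change. An hour beforehand, I'll rinse the cells into serum-free, high-glucose DMEM with glutamine and no pyruvate, normoxic controls included. Then I'll remove half the volume, give the hour of hypoxia and fix at once. That can be enough for most cells to form granules. Alongside, I'll run growth medium and the new medium with 1 mM pyruvate restored, to distinguish losing pyruvate from losing the supplements.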